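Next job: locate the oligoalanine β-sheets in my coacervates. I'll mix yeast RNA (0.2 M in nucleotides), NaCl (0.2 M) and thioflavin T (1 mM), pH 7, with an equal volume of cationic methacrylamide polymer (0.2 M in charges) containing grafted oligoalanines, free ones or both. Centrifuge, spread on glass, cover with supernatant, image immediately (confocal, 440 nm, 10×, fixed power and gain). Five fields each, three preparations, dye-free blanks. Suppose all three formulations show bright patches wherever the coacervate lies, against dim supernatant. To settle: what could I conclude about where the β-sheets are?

I could conclude only that thioflavin T fluoresces in the coacervate. These images would not locate β-sheets, or even establish that any are present.

The dye brightens whenever its internal rotation is restricted, which happens on binding RNA as well as β-sheets. After mixing, I have 0.1 M nucleotides against 0.5 mM dye, a 200-fold excess, and the RNA concentrates further in the dense phase. The cationic dye can accumulate there, and the high viscosity adds to its emission. Bright coacervate against dim supernatant is therefore expected with no oligoalanine at all. All three formulations share this background, and dye-free blanks only measure autofluorescence. At 10×, nanoscale assemblies would not be resolved from it either.

I need a matched RNA and polymer coacervate without oligoalanine, stained and imaged identically. A clear excess over that would be suggestive, although peptides could also change dye uptake. For structural evidence, I'll compare infrared spectra of the separated phases in D₂O, looking for a β-sheet band near 1625 cm⁻¹ after subtracting the peptide-free controls.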